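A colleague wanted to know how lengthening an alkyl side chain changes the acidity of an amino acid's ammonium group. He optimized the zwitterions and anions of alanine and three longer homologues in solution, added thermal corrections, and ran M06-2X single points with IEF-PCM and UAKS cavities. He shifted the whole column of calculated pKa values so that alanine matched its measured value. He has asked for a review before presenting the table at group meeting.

The solvent model is suitable for this purpose. I would have raised a concern if the table held unfitted absolute values resting on computed water and hydronium. Under those conditions IEF-PCM with UAKS tends to come out high, and D-PCM with escaped-charge compensation is preferable.

Here, however, the column is anchored to measured alanine. That amounts to a one-point offset. The water and hydronium terms cancel exactly, as does whatever solvation error these close relatives share. There is no reason to expect a gain from rerunning the jobs with D-PCM.

He should continue with pKa(homologue) = measured pKa(alanine) + [ΔG(homologue) − ΔG(alanine)]/1.364, using deprotonation free energies in kcal/mol at 298 K. The ordinary checks apply. All four compounds need identical settings, the anchor must be alanine's ammonium value, and the longer chains need an adequate conformer search. Errors specific to one molecule do not cancel, so he should avoid interpreting tiny differences. With the anchor stated in the caption, the table is ready to present.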